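Inside a fruit fly's testis, tiny actin cones sweep down each bundle of 64 developing sperm, normally leaving every cell in its own membrane. In a mutant, the sweep can look flawless although electron microscopy reveals many bundles still sharing cytoplasm.

Fly larvae offer another example. When their pathway for making moulting hormone is broadly weakened, dietary cholesterol can carry them through one moult, probably because some enzyme activity remains. They appear cured, but development soon stops. In both examples, real progress is taken as proof of an ending that never comes.

Now apply this to a prediction.

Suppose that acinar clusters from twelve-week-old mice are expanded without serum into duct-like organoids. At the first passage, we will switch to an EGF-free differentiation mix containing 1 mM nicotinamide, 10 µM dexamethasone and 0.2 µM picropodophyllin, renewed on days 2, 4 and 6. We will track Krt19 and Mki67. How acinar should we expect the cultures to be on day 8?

What is tracked lies short of what is wanted, and any block between the two will be invisible. The cone's journey and the extra moult have their counterpart in the loss of ductal character and proliferation. Membrane enclosure and continued development have theirs in digestive enzyme expression. If the panel errs, it will make these organoids seem more mature than they are.

Whether a block exists must be learned from the organoids themselves, and under this schedule it does. Dexamethasone and picropodophyllin initiate the return to acinar identity but interfere after day 4. The reason is unresolved, and evidence on the size of the effect is thin. Expect convincing falls in Krt19 and Mki67 with a muted late rise in Amylase and Cpa1. For stronger recovery, keep the stated doses on days 0 and 2, but make complete changes to medium lacking both drugs on days 4 and 6. Assess the day-8 harvest by Amylase and Cpa1.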